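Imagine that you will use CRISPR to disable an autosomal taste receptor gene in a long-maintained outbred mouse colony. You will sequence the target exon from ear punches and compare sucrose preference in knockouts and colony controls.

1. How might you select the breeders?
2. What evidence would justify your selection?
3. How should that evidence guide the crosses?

1. Most people would keep mice with clean traces and disregard failed reactions. Yet a stock can already carry a null deletion, as one cricket colony does in period. In mice with a similar allele, homozygotes would give no product and heterozygotes should appear wild type, so this needs checking.

2. You need evidence of two intact copies. Two target alleles in an uninjected mouse will do, as will verified sequence and copy number across the gene in an unedited mouse or both parents. Failing that, quantify the exon against a single-copy autosomal reference by replicate qPCR. Normalize to an uninjected mouse with two alleles in that exon. Local validation is necessary because accuracy in this setting isn't established. Expect about 1 for two copies, 0.5 for one and zero for none. Repeat unclear results, and confirm low ones at an adjacent exon.

3. Excluding confirmed carriers is the sensible first remedy. Take founders, outcross partners and controls from two-copy mice, and measure dosage again in pups and apparent homozygous mutants.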